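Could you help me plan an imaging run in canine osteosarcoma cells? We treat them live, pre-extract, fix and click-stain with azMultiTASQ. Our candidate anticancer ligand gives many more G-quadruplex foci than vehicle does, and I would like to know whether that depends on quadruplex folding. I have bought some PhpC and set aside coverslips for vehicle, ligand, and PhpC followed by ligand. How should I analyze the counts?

Add coverslips that receive only PhpC. With this staining, PhpC itself can raise counts, perhaps severalfold in the cytoplasm, so comparing the combination directly with ligand could hide suppression.

For each experiment and compartment, take mean counts for vehicle (V), ligand (L), PhpC (P) and both (PL). Calculate R = (PL/P)/(L/V), and test log R across experiments. Suppression requires L/V clearly above one and R below one. Because higher baselines shrink ratios, also check that PL − P is below L − V. Evidence for the rise is limited, so report your own P/V.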